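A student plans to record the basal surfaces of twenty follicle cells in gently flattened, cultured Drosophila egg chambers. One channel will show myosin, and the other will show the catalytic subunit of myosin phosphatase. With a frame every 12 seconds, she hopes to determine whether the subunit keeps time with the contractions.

**What would averaging each cell show?**

Myosin would pulse, but the subunit would look nearly constant, hiding its local oscillation.

**What should she measure?**

She should trace both channels in a small medial box on the myosin patch, alongside the whole-cell means. In the box, the subunit follows myosin by roughly a minute.

**How should she explain the difference?**

Most likely, the remaining basal surface dims as the patch brightens. She should total the signal in each, reporting redistribution if loss and gain roughly agree, and only local enrichment otherwise.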